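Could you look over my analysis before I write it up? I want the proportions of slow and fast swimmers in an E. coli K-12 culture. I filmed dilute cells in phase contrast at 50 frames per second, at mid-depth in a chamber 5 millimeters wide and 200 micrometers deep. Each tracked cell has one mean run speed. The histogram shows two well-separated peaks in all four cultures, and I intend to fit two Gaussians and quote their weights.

Data like yours arise as bacteria swim through open liquid in runs interrupted by brief tumbles. The tracker links positions between frames, and averaging over the runs gives each cell's swimming speed.

One score per cell becomes misleading when bacteria are squeezed into traps about their own size. There, capable swimmers can enter prolonged low-motion spells and be counted as a slow type. Your cells were about 100 micrometers from the nearest surface, so that confinement is absent. Go ahead with your fit.

1. Apply your usual checks for drift, mislinked tracks and duplicate tracks. Make sure track selection does not favor either speed, since fast cells enter and leave the field more often.
2. Fit two Gaussians to the per-cell speeds from each culture, and overlay the curves on the histogram to check the fit.
3. Take the weight of the lower component as the slow fraction and the other weight as the fast fraction.
4. Resample cultures, then cells within them, for confidence intervals.

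Report both weights and mean speeds, together with the medium, temperature and imaging depth.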